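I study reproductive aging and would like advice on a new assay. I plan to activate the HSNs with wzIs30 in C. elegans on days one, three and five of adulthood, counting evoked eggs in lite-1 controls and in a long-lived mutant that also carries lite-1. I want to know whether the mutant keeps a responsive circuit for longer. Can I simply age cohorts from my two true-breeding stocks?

Age heterozygous cross progeny instead. Some wzIs30 homozygotes develop abnormal HSNs, whereas heterozygotes look normal, going by bench observation alone. Using homozygotes in both cohorts cancels this only if both are equally affected. Otherwise, a developmental difference could distort your aging curves from day one. Make a nontransgenic partner for each stock, homozygous for lite-1 and, where relevant, the longevity mutation. Mate transgenic males to those hermaphrodites at 20°C. Because selfing restores homozygotes, start every cohort with fluorescent L4 daughters from a new cross and keep them separate from their offspring.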